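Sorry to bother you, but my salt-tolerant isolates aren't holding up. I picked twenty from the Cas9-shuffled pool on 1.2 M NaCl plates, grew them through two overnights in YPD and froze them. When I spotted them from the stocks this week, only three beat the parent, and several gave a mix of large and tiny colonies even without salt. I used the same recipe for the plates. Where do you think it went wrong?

Most likely the original colonies were mixed or still rearranging, and YPD favored faster growers that had lost tolerance. Mixed sizes without salt fit unstable aneuploidy or continued Cas9 cutting. Some picks may also have been chance survivors, which is common on crowded plates.

Streak the stocks on 1.2 M NaCl to recover any tolerant cells, and patch both colony sizes on glycerol and on the Cas9 marker's selection. Tiny colonies that fail on glycerol are petites and can go. Marker retention means Cas9 needs curing, while continued size variation in cured, respiring clones suggests unstable karyotypes.

Purify cured clones twice on salt, freeze, and retest after 20 generations in YPD. Start with your three winners, which are a respectable yield, and return to the pool if you need more.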